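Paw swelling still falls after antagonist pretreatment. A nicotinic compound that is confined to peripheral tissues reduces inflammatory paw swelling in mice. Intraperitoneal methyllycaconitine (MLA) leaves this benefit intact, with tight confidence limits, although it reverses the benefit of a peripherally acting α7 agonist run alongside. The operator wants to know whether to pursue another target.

Check where the receptors are. For brain targets, injected MLA may occupy only about one receptor in six, so a negative result calls for a blocker with high measured brain occupancy, such as NS-6740. Reports on this are few and conflicting, so test occupancy when studying central effects.

This compound acts outside the brain, making brain entry irrelevant. Read the result normally. Confirm that MLA alone leaves swelling unchanged and that the compound dose is submaximal, then report evidence against α7 mediation and investigate other targets.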